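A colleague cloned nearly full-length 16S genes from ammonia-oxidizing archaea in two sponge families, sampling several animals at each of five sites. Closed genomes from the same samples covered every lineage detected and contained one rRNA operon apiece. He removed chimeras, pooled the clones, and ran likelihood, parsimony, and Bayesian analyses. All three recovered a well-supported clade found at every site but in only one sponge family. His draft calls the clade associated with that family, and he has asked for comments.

A 16S clone records one gene copy from one cell. When an organism has several divergent copies, its clones can land on separate branches, inflating diversity and sometimes creating or masking a host pattern. In such organisms, including some Endozoicomonas, new and reference sequences must be separated by copy type before a tree is interpreted.

Here, the genomes cover all the detected lineages, and each has a single operon. Because they are closed, extra copies are not hiding in assembly gaps. The branches therefore cannot be different 16S genes from the same cell. Pooling the clones was correct, and filtering by type would add nothing.

The rest of the work also supports his reading. The clade appears under three inference methods, so it does not depend on the choice of one. It occurs at all five sites, which argues against a local accident or one unusual animal.

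He should keep the analysis and report the association as drafted. Family level is a suitable scope for the claim, since separating the symbionts of closely related sponge species could require genome comparisons.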